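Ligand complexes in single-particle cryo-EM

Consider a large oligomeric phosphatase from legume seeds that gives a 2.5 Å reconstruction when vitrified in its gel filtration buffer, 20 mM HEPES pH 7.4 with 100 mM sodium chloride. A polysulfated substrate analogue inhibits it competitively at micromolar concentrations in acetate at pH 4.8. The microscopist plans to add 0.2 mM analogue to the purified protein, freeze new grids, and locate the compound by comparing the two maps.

The assay and the grids differ by 2.6 pH units. Across such a gap, a highly charged analogue can lose about a hundredfold in affinity, even if the true substrate still binds. Occupancy is approximately [L]/([L] + Ki), where [L] is free ligand, so a Ki rising from 10 µM to 1 mM would leave most sites vacant at 0.2 mM.

The remedy begins with measuring IC50 at constant substrate concentration, from pH 7.4 to well below the activity optimum. Each value is converted by Ki = IC50/(1 + [S]/Km), using the Km for that pH. The protein is then exchanged into the most inhibitory pH at which its particles remain intact. Ligand should be as near saturation, and buffer as concentrated, as image contrast permits. The final mixture's pH must be checked and maintained through vitrification, and only density for the whole analogue counts as success.

This reasoning comes from limited crystallographic experience. The enzyme's own inhibition profile shows whether a shift is needed, and a screening grid shows whether it is tolerated.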